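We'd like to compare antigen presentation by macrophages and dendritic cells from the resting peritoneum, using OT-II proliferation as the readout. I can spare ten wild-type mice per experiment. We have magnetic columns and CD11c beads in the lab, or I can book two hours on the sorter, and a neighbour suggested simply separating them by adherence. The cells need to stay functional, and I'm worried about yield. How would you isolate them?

I would use the sorter. CD11c beads also capture some small macrophages, and adherence gives mixed fractions and alters activation. Even a few contaminating DCs could account for apparent presentation by macrophages.

Lavage each mouse with 5 ml of cold PBS containing 2% FCS and 2 mM EDTA, then pool. Expect 20 to 40 million cells, including millions of large macrophages but perhaps only 50,000 to 150,000 sorted DCs. That is tight for two hours, so deplete B cells first with CD19 beads on your columns if you can get some.

Fc block, gate live singlets, and exclude CD19+ and Siglec-F+ cells. Collect F4/80-high large macrophages, F4/80-low CD115+ CD11c-negative small macrophages, and CD115-negative CD11c+ CD26+ DCs. Leave out F4/80-low cells carrying both CD115 and CD11c, or collect them as a separate mixed fraction, because they include probable DCs as well as macrophages. Intracellular RELMα marks the macrophages among them, but needs fixation, so it can only estimate the mix on an aliquot. Avoid the MHCII clone M5/114 in the sort because it blocks presentation, and confirm MHCII on an aliquot instead. Use a 100 µm nozzle, collect into cold complete medium in serum-coated tubes, and check purity.

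Plate 2,500 to 10,000 presenting cells with 50,000 dye-labelled naive OT-II cells in round-bottom wells, and read at three days. Compare ovalbumin (100 µg/ml) with OVA 323-339 peptide (1 µg/ml) to separate processing from stimulatory capacity, and include no-antigen wells.

If DCs or small macrophages run short, drop doses before replicates. Should the sorter be unavailable, CD11c beads will do for a pilot, provided you treat that fraction as enriched only.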